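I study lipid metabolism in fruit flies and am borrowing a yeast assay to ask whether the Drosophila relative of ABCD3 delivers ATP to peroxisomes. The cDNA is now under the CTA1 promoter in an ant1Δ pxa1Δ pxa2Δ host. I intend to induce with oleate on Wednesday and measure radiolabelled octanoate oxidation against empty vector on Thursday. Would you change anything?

Oleate induction is standard, but it risks a false negative here. The resulting oleoyl-CoA seems to compete with ATP at human ABCD3, and your protein may share that preference.

On Wednesday, put both strains in 2% ethanol medium overnight at 28°C, leaving out fatty acids and the oleate ester Tween 80. They will still oxidize octanoate well enough for Thursday's comparison. I am extrapolating from indirect evidence on the human transporter, so grow a second pair with oleate added. Competition predicts a smaller advantage over vector in that pair.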